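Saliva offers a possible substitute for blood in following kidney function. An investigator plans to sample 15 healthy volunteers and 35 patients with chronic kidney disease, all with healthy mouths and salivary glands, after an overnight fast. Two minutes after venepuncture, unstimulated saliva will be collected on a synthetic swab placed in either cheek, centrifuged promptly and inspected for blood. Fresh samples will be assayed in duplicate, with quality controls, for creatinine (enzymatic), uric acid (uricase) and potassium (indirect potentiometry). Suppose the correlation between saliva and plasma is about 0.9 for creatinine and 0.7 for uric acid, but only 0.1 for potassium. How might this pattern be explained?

Saliva begins as fluid drawn from plasma and is then modified in the gland ducts. Creatinine enters mainly by diffusion, while potassium is actively secreted. A cheek swab samples locally, but healthy left and right glands receive the same blood and secrete much alike, so the side chosen should add only slight scatter.

The pattern thus follows from physiology. Salivary creatinine tracks plasma levels, which span a severalfold range in kidney disease. Urate also follows plasma, although transport and oral oxidation loosen the relationship. Salivary potassium, several times the plasma concentration, depends largely on ductal secretion and flow, while plasma potassium varies narrowly. Saliva is promising for following creatinine, less precise for urate and no substitute for blood potassium.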